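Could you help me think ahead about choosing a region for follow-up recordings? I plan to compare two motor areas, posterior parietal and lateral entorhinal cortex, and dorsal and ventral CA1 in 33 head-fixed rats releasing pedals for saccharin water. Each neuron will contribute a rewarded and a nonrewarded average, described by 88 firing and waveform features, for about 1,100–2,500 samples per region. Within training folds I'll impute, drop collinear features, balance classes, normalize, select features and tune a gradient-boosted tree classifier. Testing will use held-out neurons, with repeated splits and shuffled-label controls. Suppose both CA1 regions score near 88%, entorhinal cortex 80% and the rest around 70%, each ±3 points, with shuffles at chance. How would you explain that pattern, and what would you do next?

Each neuron supplies two samples with nearly identical waveforms and baseline firing, so splitting a pair between training and testing could distort accuracy. Holding out whole neurons prevents that, and your preprocessing stays within the training folds, so I would take the ranking at face value.

All six regions distinguish rewarded from nonrewarded trials, but CA1 neurons do so most strongly or most consistently from cell to cell. Its lead of 18 points over the motor and parietal areas is large against a spread of 3. Entorhinal cortex is probably intermediate, and nothing separates dorsal from ventral CA1. This fits the hippocampal role in linking events to their outcomes, although outcome here includes tasting and licking as well as reward value.

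I would follow up in CA1, choosing dorsal for easier access unless ventral circuitry is your interest. First see which features and time windows drive the classification, and use them to design the task. Unexpected omissions, varied reward sizes and lick monitoring would then help establish what the signal represents.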